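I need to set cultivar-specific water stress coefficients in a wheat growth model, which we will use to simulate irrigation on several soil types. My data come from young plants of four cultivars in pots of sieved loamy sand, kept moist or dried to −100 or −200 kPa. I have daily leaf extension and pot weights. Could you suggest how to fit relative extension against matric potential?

A curve fitted to matric potential alone would assign all the lost growth to water, and may transfer badly between soils. Over your range, loose loamy sand can harden from about 0.3 to 1 MPa. A resistance of 0.75 MPa can shorten wheat leaves by roughly a tenth to a fifth with no water shortage.

Repack your soil to its original density and calibrate penetrometer resistance (2 mm, 30° cone) against water content. Convert the pot weights to daily resistances. Because resistance and matric potential change together, regression on these pots cannot reliably separate them.

Estimate the mechanical response independently in sand columns standing in nutrient solution, with a water table 30 cm deep. Apply about 17 kg on a 14 cm disc, against foam dummies, for roughly 0.75 versus 0.2 MPa. If stressed-to-control leaf ratios and cultivar rankings resemble those in pots at similar resistance, give the model a soil strength term. That inference is indirect, so validate it in another soil. Until then, label your coefficients as drying responses specific to this soil.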